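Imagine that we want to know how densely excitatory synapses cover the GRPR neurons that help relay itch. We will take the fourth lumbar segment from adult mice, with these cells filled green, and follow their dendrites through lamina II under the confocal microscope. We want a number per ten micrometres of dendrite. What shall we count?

Count puncta of Cre-dependent PSD95-tagRFP, delivered by virus with the fill. You might expect Homer, but many synapses on these cells barely stain for it, so you would probably overlook some. Their neighbours stain better and their Homer1 mRNA is normal, which makes this easy to miss. The tag lights up most spines, though the two tallies await comparison. Since extra PSD95 could change synapses, check spine density against fill-only mice. Then take dendrites with both colours, pick red puncta with boutons hidden, and count those that prove to face glutamatergic terminals.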